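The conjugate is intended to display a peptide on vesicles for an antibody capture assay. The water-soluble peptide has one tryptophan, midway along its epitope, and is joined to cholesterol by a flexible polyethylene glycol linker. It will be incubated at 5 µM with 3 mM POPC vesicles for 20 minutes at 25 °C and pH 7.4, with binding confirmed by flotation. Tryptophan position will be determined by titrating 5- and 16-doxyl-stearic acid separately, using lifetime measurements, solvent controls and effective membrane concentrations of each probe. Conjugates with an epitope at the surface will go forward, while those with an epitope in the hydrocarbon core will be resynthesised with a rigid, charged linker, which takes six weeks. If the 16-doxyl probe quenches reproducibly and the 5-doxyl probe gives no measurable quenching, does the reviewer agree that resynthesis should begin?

The complete absence of quenching by the 5-doxyl probe bothers me. A nitroxide quenches tryptophan over roughly a nanometre once molecular motion is included, and one leaflet's hydrocarbon region is only about 1.5 nanometres thick. A buried tryptophan should be quenched more by the 16-doxyl probe, but still somewhat by the 5-doxyl probe. Deep burial would also be surprising for the middle of a water-soluble peptide, since it would drag polar backbone into the core.

Unequal incorporation of the probes is covered by using effective membrane concentrations. Lifetimes are insensitive to dilution and inner filtering, the solvent has its own control, and any probe left in the water is too dilute for much collisional quenching within a few nanoseconds. I therefore believe the quenching occurs at the vesicles. Flotation, however, shows only that the conjugate is attached, which cholesterol would achieve wherever the peptide lay.

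Does the 16-doxyl group really stay at the centre of the bilayer? It is a fairly polar group near the free end of a flexible chain, and it can loop that chain back towards the water. The 5-doxyl group, close to the anchoring carboxylate, has much less freedom and stays mostly beneath the headgroups. A tryptophan tethered just outside the membrane could thus meet an upturned 16-doxyl group while rarely meeting the 5-doxyl group. Both fatty acids also add negative charge that could attract the peptide, although that alone would not explain their difference.

An exposed epitope could then give this very result, reproducibly, and I would spend six weeks replacing a conjugate that already works. I cannot be sure that looping is the explanation, but the pattern fits burial too poorly to justify that cost.

I would not begin resynthesis. I would first measure lifetime quenching by water-soluble acrylamide, comparing the vesicle-bound conjugate with free peptide, which should take about a day. Broadly similar quenching rate constants would send the conjugate forward, while strong protection would support the new linker. I expect, with moderate confidence, to find the epitope exposed.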